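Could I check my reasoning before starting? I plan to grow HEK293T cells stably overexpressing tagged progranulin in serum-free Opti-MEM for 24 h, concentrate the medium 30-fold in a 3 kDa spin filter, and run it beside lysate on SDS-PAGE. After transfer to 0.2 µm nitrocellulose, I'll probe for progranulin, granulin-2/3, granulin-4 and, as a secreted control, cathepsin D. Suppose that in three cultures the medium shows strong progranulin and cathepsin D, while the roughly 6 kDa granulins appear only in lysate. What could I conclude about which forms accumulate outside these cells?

Spin-filter cutoffs are generally rated with folded, soluble test molecules, and retention depends on size in solution and low adsorption. Granulins are small, disulfide-stabilised domains, so they could leak where progranulin and cathepsin D would not. However, they are folded and about twice the nominal cutoff, so most should be retained. Even losing half would leave 15-fold enrichment. Erasing a substantial pool would require nearly complete loss, which is unlikely.

Western blotting was likewise developed for larger proteins that bind membranes well and keep recognisable epitopes. Small, cysteine-rich peptides can transfer through or react poorly, but the 0.2 µm membrane limits this, and the lysate bands show that these granulins survive the procedure and are detected. Cathepsin D, alongside progranulin, confirms that secreted protein was recovered.

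The supported conclusion is that full-length progranulin is the predominant form accumulating outside these cells over 24 hours, while the granulins detected by these antibodies are mainly cell-associated, consistent with intracellular processing. This does not exclude trace release, rapid reuptake or extracellular cleavage in tissues with other proteases. Spiking granulin-containing lysate into medium before concentration would put a detection limit on the absence, but the qualitative reading stands.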